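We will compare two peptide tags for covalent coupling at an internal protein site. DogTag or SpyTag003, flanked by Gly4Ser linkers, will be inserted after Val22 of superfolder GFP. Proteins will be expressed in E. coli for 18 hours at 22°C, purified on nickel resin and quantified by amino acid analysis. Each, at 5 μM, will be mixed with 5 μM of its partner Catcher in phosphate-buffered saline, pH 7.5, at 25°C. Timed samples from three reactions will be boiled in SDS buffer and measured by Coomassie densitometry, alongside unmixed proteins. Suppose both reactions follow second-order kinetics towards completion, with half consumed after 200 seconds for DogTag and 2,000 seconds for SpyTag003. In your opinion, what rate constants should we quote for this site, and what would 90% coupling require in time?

For equal starting concentrations, an irreversible second-order reaction has a half-time of 1/(kC₀), and the coupled fraction is kC₀t/(1 + kC₀t). Reaching 90% therefore takes nine half-times, because both partners become depleted together.

One concern is that the insertion could disturb GFP folding or its chromophore. Dimming or a spectral shift would not affect these measurements, since amino acid analysis sets the concentrations and Coomassie staining reports coupling. Misfolding would matter if it left a substantial fraction of tags inaccessible, but that should produce a low plateau or a distinct slow phase. Both reactions instead follow second-order kinetics towards completion, and superfolder GFP generally tolerates loop insertions well. Any constraint that the loop places on the tag itself is part of the property being compared.

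The values to quote are 1/(5 × 10⁻⁶ M × 200 s) = 1.0 × 10³ M⁻¹ s⁻¹ for DogTag and 1.0 × 10² M⁻¹ s⁻¹ for SpyTag003, specifying the Val22 insertion in phosphate-buffered saline, pH 7.5, at 25°C. With 5 μM of each partner, 90% coupling requires 1,800 seconds (30 minutes) and 18,000 seconds (5 hours), respectively. DogTag is tenfold faster at this site.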